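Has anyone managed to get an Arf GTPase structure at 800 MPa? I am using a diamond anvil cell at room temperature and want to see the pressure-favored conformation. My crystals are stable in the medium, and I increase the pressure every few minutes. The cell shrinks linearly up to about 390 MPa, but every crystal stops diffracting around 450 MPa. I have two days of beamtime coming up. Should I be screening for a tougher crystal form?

Try parking one of your present crystals overnight at about 300 MPa first. Your cutoff may mark a conformational transition, where fast loading is thought to scramble the lattice into a mixture of states. With a long stay well beforehand, the accessible pressure can be twice what a continuous run suggests.

Load a fresh crystal on the first evening and allow it 12–16 hours at that pressure. Keep it even if the pattern looks worse there. Check for pressure drift the next morning, then head for 800 MPa. Adding 50 MPa every 5–10 minutes is reasonable, though that pace has not been validated. Start collecting once pressure and cell edges stop changing. A kink or even a rise in the volume plot would support a transition.

I would spend the night this way before gambling on a slower crossing or on a blank crystal reviving at the top. Still, 300 MPa is just two-thirds of your cutoff, a guess drawn from one protein. Bring spares to vary the pressure or extend the stay. If the new conformer cannot fit your lattice, you may need another form after all.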